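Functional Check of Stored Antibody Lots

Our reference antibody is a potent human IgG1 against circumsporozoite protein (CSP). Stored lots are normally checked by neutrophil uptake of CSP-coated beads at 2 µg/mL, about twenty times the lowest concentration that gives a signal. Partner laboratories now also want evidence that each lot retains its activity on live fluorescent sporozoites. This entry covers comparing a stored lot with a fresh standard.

1. Dilute both lots to 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Sporozoites can be engulfed at doses tenfold or more below the bead detection floor. At our usual 2 µg/mL, a badly weakened lot could pass, and direct killing could distort the reading.
2. Fix the volume and parasite count, because dilute antibody can be depleted. Available IgG molecules per parasite approximate 4 × 10⁶ × ng/mL × µL ÷ parasite count.
3. Use one parasite preparation, because tissue source affects uptake.
4. Opsonize 10,000 sporozoites per well for 25 minutes at 37°C. Add 10,000 neutrophils, centrifuge to bring them into contact, and incubate for another 25 minutes.
5. Include antibody-free and Fc-silent controls to establish background. With spare parasites, check IgG coating and top-dose viability without neutrophils.
6. Inspect the standard's curve, because this range rests on little evidence. Move down if uptake is high throughout, or up, with viability checks, if it is still rising.
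7. Compare lots at closely spaced doses around the midpoint, where lost activity shows best.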